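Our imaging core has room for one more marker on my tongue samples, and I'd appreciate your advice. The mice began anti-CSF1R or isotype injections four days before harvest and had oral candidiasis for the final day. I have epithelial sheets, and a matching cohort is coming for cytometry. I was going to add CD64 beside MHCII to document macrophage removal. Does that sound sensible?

Give that channel to Langerin. The expected casualties of this short treatment are Langerin⁺ dendritic cells, and in tongue they carry plenty of CD64. Borrowing that marker from other organs could therefore make their disappearance look like macrophage removal.

Score Langerin⁺ cells per unit area in sheets from both infected groups. In the cytometry cohort, bead-count the Langerin⁺ and Langerin⁻ fractions of live CD45⁺CD11c⁺MHCII⁺ cells, keeping Ly6C⁺CCR2⁺ monocytes apart. The Langerin⁻ macrophage-like fraction should hold roughly steady. Few data underpin that expectation, so report both fractions.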